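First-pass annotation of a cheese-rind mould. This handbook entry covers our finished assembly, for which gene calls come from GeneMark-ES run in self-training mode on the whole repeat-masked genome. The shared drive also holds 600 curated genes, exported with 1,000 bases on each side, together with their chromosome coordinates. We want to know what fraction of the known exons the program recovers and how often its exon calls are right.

GeneMark-ES trains itself on the assembly, so the exported records never enter its model. Flank length needs tuning when a finder such as SNAP or GlimmerHMM learns from curated genes cut out with neighboring DNA, which then supplies its intergenic examples. Here the curated genes serve only as an answer key. Leave the export as it is and evaluate in the ordinary way.

1. Run the program once on the masked assembly, because that is where it gets all its training sequence.
2. Compare predictions with the curated genes in chromosome coordinates, so that both refer to the same positions.
3. Restrict scoring to the stretch from each curated start codon to its stop codon. Calls elsewhere could be true genes that nobody has curated.
4. Accept an exon only if both ends agree, since mere overlap can conceal a wrong splice site.
5. Report correct exons as a fraction of curated exons and as a fraction of predicted exons. The first reveals omissions, and the second reveals false calls.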